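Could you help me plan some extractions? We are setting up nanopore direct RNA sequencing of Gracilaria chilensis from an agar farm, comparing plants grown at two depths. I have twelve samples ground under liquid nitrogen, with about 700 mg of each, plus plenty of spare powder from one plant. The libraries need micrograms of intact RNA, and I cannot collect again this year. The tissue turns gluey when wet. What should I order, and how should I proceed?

Order guanidine hydrochloride and silica RNA columns. Gluey tissue suggests CTAB/LiCl or a specialist polysaccharide kit, but in agar-producing reds, expect columns to recover roughly four or more times as much as CTAB, generally more intact. Fast RNase inactivation probably matters most here, while long handling and precipitation lose RNA. CTAB's advantage lies mainly in phenolic-rich browns.

Vortex 150–200 mg of still-frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Centrifuge at 15,000 g for five minutes at room temperature. Mix the clear supernatant with an equal volume of absolute ethanol and load the column. Spin at 8,000 g for one minute, then wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol, spinning likewise. Spin dry at 13,000 g for five minutes, elute in 20 µL of water and treat with DNase.

The evidence covers few species, so first extract your spare powder in triplicate. Look for sufficient yield and a 28S/18S ratio of at least 1.0.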